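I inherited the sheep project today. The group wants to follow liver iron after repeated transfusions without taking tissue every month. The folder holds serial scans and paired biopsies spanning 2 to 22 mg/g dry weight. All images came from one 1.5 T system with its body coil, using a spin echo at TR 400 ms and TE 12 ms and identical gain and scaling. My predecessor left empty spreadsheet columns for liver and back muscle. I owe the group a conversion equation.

My instinct is to divide one column by the other, but what would that correct? The intensity scale is already steady. Muscle has variability of its own, and I would be passing it into every estimate. With short TR and iron below about 34 mg/g, that can outweigh anything I cancel. At TR 1200 ms I might gain a little from the reference, but these scans are far from that.

So I will start from liver alone. I will draw a region about 10 mm square in uniform, vessel-free liver on a central slice and call its mean S. Then I will fit ln(biopsy iron) = a + b × S, expecting negative b. Because the sheep recur, I need a random animal effect, and I will let residual variance depend on signal. My conversion will be exp(a + b × S).

Support for this choice is thin and comes from minipigs. I will therefore also fit the ratio and compare percentage errors, holding out one whole sheep at a time. Muscle stays only if it reduces them. I should also request phantom scans, since my equation depends on that steady scale.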